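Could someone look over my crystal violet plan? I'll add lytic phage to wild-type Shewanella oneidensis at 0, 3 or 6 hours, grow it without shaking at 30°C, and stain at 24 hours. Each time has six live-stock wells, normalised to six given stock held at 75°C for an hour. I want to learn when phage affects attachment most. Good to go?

Not quite, because none of your wells shows what the cells do when left alone. Without that, any response to the control is invisibly deducted from your answer. Pharmacology has a good example: a nonbinding analogue of a "molecular tweezer" drug can hurt cultured cells, lowering the reference signal so that the real drug seems to inhibit less.

Should your heated stock boost attachment, increases with live phage will look too small and decreases too large. If the boost varies with addition time, you could also pick the wrong hour.

Heated stock can increase biofilm in this species, though the reason is unknown and results vary between labs. Find out on your own plates by adding six wells of plain medium at each time, matching the stock volume. Make those your denominator after blank subtraction. Then plot two curves, live over medium and heated over medium. If the heated stock is neutral, its curve should stay near one throughout.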